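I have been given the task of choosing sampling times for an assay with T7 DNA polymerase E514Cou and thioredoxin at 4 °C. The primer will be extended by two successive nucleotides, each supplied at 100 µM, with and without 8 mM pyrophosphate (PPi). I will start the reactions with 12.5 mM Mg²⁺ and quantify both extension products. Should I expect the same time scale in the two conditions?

High PPi gives a surprise when this enzyme runs backward: with Mg²⁺ added last, pyrophosphorolysis keeps speeding up through 12 mM PPi, despite the solubility limit. But I am measuring forward extension, where the ordinary expectation of inhibition is right. At 8 mM PPi, I should expect the first incorporation to slow by nearly half and the second about fourfold. Starting with magnesium doesn't remove that slowing. I'll spread the PPi time points later, especially for the second product, finish before the mixture clouds, and report the lower rates as inhibition.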